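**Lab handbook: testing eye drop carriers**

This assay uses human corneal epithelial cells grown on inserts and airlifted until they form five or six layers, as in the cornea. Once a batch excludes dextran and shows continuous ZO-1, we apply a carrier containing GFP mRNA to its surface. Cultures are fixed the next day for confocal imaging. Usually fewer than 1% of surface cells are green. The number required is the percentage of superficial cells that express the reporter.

Score the uppermost layer as usual. That practice causes trouble in monolayers, where stray unpolarized cells on a sealed sheet can supply most of the rare positives. Such cultures need separate integrated and overlying tallies from side views, along with checks for extrusion. Our cultures are grown to five or six layers on purpose, and the cells on top are the ones an eye drop should reach.

1. Stain nuclei and cell outlines, then mount with a spacer. This keeps the layers distinct and makes broad, flat cells countable.
2. Choose fields before viewing GFP, so that bright patches do not steer the sampling.
3. Image deeply enough to capture the whole surface, because the membrane is rarely level.
4. Calculate 100 × green superficial cells / all superficial cells. Keep cells that rest on other cells, since excluding them would discard the target population.
5. Aim for about 100 positives per condition, which gives roughly ±20% relative counting precision.
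6. Score an untreated insert with identical settings, so that autofluorescence is not mistaken for expression.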